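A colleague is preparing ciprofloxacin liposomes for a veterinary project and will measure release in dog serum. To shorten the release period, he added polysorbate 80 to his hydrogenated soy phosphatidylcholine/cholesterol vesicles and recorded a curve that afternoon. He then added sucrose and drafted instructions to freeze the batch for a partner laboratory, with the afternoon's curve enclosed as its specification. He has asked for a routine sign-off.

Freeze and thaw a few aliquots before committing the batch. Good behavior as a liquid says little about freezing, and polysorbate 80 can be expected to agglomerate this lipid despite the added sucrose. He should return to untreated stock and try polysorbate 20 at 0.05–0.2% or Brij 30 at 0.05–0.3%, with about four parts sucrose per part lipid by weight. Each aliquot needs inspecting at thawing and thirty minutes on. Deposits or deepening turbidity disqualify it.

The specification also needs replacing. Even with a suitable surfactant, the partner would receive an immediately free portion plus a crystallized reserve that empties only about half as quickly as unfrozen vesicles do. He should measure free percentages at zero and thirty minutes, quoting R0 separately from 100 × (R30 − R0)/(100 − R0). These expectations have little replication and may shift in dog serum, so unfrozen and surfactant-free frozen controls belong in the same run.

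If a shorter release period is essential, he should supply liquid material for hypotonic treatment with 0.2–0.4% polysorbate 20.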